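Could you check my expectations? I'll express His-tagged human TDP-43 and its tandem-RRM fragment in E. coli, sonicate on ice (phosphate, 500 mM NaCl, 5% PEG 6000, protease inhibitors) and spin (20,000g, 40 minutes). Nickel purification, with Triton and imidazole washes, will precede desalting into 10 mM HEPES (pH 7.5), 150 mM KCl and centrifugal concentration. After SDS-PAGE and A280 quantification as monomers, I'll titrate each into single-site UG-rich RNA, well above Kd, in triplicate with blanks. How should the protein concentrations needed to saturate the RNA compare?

Well above Kd, saturation measures stoichiometry. Each construct has one tandem-RRM unit, so fully active preparations would both saturate at about one protein per RNA.

That assumes A280 counts available monomers, which is reasonable for the fragment but doubtful for full-length TDP-43. Its N-terminal domain oligomerizes and its low-complexity tail aggregates readily, especially when you lower the salt and concentrate it. Your only clearing spin precedes those steps and would leave small aggregates anyway. Desalting won't remove them, SDS-PAGE can disguise them as monomers, and A280 counts buried subunits along with scattered light. If only half the RRMs were accessible, the endpoint would double.

Run both final preparations through size exclusion, ideally with light scattering, then promptly titrate the non-aggregated fractions without reconcentrating.

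As planned, expect the fragment to saturate near 1:1 and the full-length protein probably to need more, by a factor you can't predict beforehand. That excess would not establish that several TDP-43 molecules bind each site.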